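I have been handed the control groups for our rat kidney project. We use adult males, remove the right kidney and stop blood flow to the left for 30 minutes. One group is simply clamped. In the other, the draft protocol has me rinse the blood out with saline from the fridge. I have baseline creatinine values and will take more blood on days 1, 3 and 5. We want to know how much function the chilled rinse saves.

Ordinarily I would label the chilled group protected, but that assumes any cold fluid helps. Thirty warm, blood-filled minutes is a mild insult, and cold saline can cause worse, longer-lasting injury. Raising it to 15 °C is unlikely to help, because the fluid matters more. I will make histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 °C my low-injury flush, where it works best, and keep clamp-only animals. The evidence is thin and laboratories disagree, so I will first pilot saline, HTK and clamping alone at equal ischemia times, comparing creatinine and necrosis through day 5.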